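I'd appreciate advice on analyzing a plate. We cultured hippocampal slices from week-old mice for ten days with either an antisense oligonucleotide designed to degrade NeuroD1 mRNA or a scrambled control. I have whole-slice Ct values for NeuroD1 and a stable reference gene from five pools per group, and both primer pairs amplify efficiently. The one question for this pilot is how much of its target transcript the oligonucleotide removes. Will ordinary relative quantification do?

Yes, it will. Bulk NeuroD1 misleads when it stands in for neurogenesis in cultured slices, because the message can persist while granule cell production collapses. Your question concerns the abundance of the message itself, which qPCR measures directly.

For each pool, subtract the reference Ct from the NeuroD1 Ct. Subtract the scrambled group's mean from that difference to obtain ΔΔCt, and calculate percentage knockdown as 100 × (1 − 2^−ΔΔCt). Compare the groups on the ΔCt scale, with independent pools as replicates, and report the reduction with its confidence interval.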